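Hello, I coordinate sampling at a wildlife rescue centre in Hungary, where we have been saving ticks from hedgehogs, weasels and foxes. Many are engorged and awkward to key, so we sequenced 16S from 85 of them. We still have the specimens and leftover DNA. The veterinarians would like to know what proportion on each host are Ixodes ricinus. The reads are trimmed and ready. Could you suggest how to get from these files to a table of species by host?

Most people would run BLAST and tally the first names returned. That could inflate your I. ricinus count, because one complete mitogenome bearing that name, JN248424.2, matches I. acuminatus in its 16S region. The wrong answer can therefore score 100%. I would proceed in this order.

1. Write down the candidates and their synonyms, including I. hexagonus, I. canisuga, I. kaiseri and I. acuminatus. Find several independent, voucher-based 16S sequences for each and for I. ricinus, or generate them. An unrepresented species leaves a false hit unopposed.
2. Align reads, top hits and vouchers across your amplicon alone, and make a bootstrapped maximum-likelihood tree.
3. Suspend any reference that fails to cluster with independently identified members of its species, then reassign the ticks that matched it. This step does most to protect your proportions.
4. Check assignments using COI from the leftover DNA and whatever anatomy is visible. If they disagree, question the reference as well as your extraction.

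Put unresolved ticks in a provisional column and keep them for a taxonomist.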